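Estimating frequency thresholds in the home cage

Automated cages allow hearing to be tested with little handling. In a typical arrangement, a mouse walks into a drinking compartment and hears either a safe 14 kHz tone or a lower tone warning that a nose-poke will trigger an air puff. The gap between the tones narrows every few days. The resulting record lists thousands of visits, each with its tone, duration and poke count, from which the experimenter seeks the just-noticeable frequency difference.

A missing poke is informative only if the animal came to drink. Many fleeting visits probably have no such purpose, yet they register as hits under the warning tone and false alarms under the safe tone. Both rates move toward one, and the threshold is overestimated. If a fifth of visits are unengaged, an unbiased animal's d′ of 1 appears as roughly 0.8.

To identify these visits, draw histograms of safe-visit duration with and without pokes, ideally from before conditioning. Expect a pokeless spike within the first few seconds and a broad drinking hump. Without a distinct spike, do not filter. Otherwise, choose a boundary enclosing the spike but hardly any pokes, and remove everything shorter, irrespective of tone or response.

Only then calculate each animal's hit and false-alarm rates, from matching days, as (pokeless visits + 0.5)/(visits + 1). Apply the inverse normal transformation z to obtain d′ = z(hit rate) − z(false-alarm rate). The threshold is the gap at which d′ crosses 1.

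Because the tone precedes the exit, filtering also removes some true avoidance. Therefore give both thresholds, compare the proportions excluded under each tone, and test adjacent boundaries.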